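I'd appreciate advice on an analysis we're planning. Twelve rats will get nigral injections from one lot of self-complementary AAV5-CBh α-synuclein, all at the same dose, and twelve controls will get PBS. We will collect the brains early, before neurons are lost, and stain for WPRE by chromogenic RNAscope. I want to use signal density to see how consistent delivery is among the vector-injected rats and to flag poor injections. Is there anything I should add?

Your density measurement suits this question. It becomes unreliable as a delivery gauge when a null AAV5-CBh vector is set against its α-synuclein counterpart, because the null stains less in rat midbrain even when more is injected. Your controls get PBS, so every animal you are ranking carries the same construct from the same lot. You have no need of an additional tissue DNA cohort.

Fix all brains for the same time and choose equivalent nigral levels. Stain them together with positive and negative control probes, and use the PBS sections to establish background. Keep the chromogen from saturating, and capture coded slides under constant illumination. Apply one threshold within a consistent nigral outline, then average across sections to give each rat a single value.

Set your flagging cutoff before unblinding. For any rat below it, check the positive control probe to rule out degraded RNA, and look at the needle track. Go ahead with the density comparison, and treat low signal in well-preserved tissue as a likely poor injection.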